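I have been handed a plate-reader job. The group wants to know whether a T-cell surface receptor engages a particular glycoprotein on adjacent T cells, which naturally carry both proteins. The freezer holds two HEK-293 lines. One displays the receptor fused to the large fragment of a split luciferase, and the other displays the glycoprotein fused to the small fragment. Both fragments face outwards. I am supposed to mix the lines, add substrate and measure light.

I should add wells in which the receptor cells also express glycoprotein, using a copy with no luciferase fragment. The receptor might grip a neighbour's glycoprotein only after pairing with one in its own membrane. T cells allow that arrangement, but our two lines may not, and every replicate would then be dark for the same wrong reason.

The small fragment must stay exclusively on the neighbours. If my added copy carried it, complexes within one cell could light up too.

I will first check the host for endogenous glycoprotein. Then I will mix the small-fragment line with either receptor-only or receptor-plus-glycoprotein cells, matching cell numbers and dividing light by surface receptor level. For background, I will move each fragment in turn onto an unrelated surface protein.

Light above background only with the added copy would support a complex across cells that needs glycoprotein on both sides, without proving direct contact. If both mixes stay dark, I will write "undetected under these conditions". I do not know how common this dependence is, so I need both sets of wells.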